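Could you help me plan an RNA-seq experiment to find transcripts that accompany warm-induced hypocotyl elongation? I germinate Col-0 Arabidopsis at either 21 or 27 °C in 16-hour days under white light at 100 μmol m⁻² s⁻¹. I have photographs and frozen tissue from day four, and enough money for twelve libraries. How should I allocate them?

Grow fresh material first, because CRY1 largely masks warm elongation in your conditions. Intensity, timing and photoperiod must fit together. Keep your lamps, but give everything four days at 21 °C, then warm half for four more. Alternatively, dim to about 10 μmol m⁻² s⁻¹. Either change drops the percent response of *cry1* controls from above wild type's to below it. Eight-hour days can also work, even at 150 from germination. Cabinets differ, so confirm that warmth at least doubles wild-type length, then sequence six independent samples per temperature.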